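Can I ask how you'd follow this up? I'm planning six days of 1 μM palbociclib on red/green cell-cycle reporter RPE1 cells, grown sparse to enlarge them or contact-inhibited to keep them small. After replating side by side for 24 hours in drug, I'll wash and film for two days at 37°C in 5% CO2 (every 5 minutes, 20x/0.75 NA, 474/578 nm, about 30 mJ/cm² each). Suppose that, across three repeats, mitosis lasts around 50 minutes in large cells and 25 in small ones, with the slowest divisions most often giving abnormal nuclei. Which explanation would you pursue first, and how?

I'd first consider what the filming does to the cells. Two days gives about 576 exposures per channel, or roughly 35 J/cm² in total, delivered as small, spaced doses of visible light. The small cells receive the same illumination and finish mitosis in a normal 25 minutes. Light would have to harm large cells quite selectively to explain the difference, which seems unlikely.

The groups also differ in their history of contact inhibition. However, both experience the same drug exposure and have a day side by side to reattach before release, so size remains the reasonable reading. Restricting growth with an mTOR inhibitor in sparse cultures would provide independent support.

After washout, an enlarged cell must replicate its genome before it builds a spindle. Prolonged G1 arrest with overgrowth can compromise replication and repair, so cells that escape p53-dependent arrest may enter mitosis with unfinished or broken chromosomes. That could explain both the delay and the abnormal nuclei, without the delay itself causing the damage. Difficulty assembling a spindle in a large volume is my second candidate.

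I would pursue size-dependent replication stress first. Use your films to ask whether a long green phase predicts slow, faulty division in the same cell. Then compare γH2AX, mitotic FANCD2 foci and mitotic EdU incorporation between groups, and stain centromeres. Bridges and acentric fragments would support replication damage, whereas whole lagging chromosomes without preceding damage would redirect you to spindle attachment. Brief MPS1 inhibition would show whether the extra 25 minutes depends on the spindle checkpoint.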